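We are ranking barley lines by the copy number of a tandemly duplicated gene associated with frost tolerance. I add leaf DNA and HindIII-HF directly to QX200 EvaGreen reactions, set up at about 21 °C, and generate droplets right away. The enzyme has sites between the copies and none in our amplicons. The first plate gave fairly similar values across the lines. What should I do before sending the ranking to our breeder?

Check digestion first. HindIII-HF may hardly cut in that mix at 21 °C, and linked copies count as one, which could hide differences between lines. Incubate 22 µL reactions containing 1× supermix, 5.5 U of enzyme and about 140 ng of DNA for 15 minutes at 21 °C and at 37 °C. Run a gel with uncut DNA and an enzyme-buffer digest. Repeat your plate using the condition that smears like that digest, probably 37 °C before droplet generation. Send the ranking once blanks show no added positives and a predigested sample gives matching counts.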